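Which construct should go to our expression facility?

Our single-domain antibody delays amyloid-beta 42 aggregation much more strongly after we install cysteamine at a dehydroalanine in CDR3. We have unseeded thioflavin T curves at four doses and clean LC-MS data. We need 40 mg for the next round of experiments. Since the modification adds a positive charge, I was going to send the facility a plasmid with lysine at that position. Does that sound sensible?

Send the cysteine precursor and allow time to modify it. A large lysine batch could leave you with 40 mg of antibody that is no better than the parent, and possibly worse.

Charge is only part of what you changed. Your preparation contains D and L epimers at the modified position, and the reactions may have shifted CDR3's conformation. Encoding lysine need not reproduce either feature. Which, if either, drives the gain is unknown, and LC-MS mass data cannot tell you.

Make a little lysine mutant and put half through the same elimination and cysteamine steps, to test for an effect of handling. Titrate both halves beside the parent and adduct on one plate. Fit the unseeded curves for k₊kₙ and k₊k₂, the products of the elongation constant with the primary and secondary nucleation constants. Then isolate elongation with about 30% preformed seeds.

Change plasmids only if lysine inhibits the same steps at the same doses. It might, since the evidence for this caution is narrow. Otherwise, scale the chemistry and reassay each batch, because its epimer ratio could vary.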